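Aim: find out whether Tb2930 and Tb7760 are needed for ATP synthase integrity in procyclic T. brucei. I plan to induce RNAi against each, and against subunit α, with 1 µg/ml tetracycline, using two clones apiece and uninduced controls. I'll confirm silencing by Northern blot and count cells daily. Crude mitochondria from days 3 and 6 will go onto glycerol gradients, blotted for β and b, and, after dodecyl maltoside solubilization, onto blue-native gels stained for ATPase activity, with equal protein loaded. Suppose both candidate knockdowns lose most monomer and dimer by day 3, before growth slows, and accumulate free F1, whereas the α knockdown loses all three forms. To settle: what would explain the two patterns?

The two patterns differ in whether the F1 head survives. Subunit α forms the catalytic α3β3 ring with β, so without it F1 cannot assemble. Monomers and dimers both contain F1, so all three active forms should disappear together, as they do. This also supports identifying the stained bands as ATP synthase.

After either candidate knockdown, F1 still assembles and hydrolyses ATP, so neither protein appears necessary for building the head. Its accumulation as a free particle places the defect in the membrane sector or the connection to it. A defect confined to dimerization would have left monomers intact or increased them.

Could the complexes simply be falling apart in sick cells? That would be a serious possibility if the change appeared only at day 6, after growth had slowed. Here it is present by day 3, while growth is normal, and the α knockdown gives a different pattern under the same induction. Detergent can release some F1, but uninduced samples receive the same solubilization at equal protein, so the extra release reflects the knockdown. Even increased fragility during extraction would indicate a loss of integrity.

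On the gradients, I expect β to shift from the heavy fractions toward the free F1 position in the candidate knockdowns, with b reduced or displaced from the intact-complex fractions. After α depletion, β should be lost from both the intact-complex and F1 positions. The blots will thus show whether the protein follows the activity stain.

The explanation is that α is required to build F1 itself, whereas Tb2930 and Tb7760 are each required to assemble or stabilize the complete FoF1 complex, most likely through Fo or the stalk that holds F1 to it. Both candidates are needed for ATP synthase integrity in procyclic cells.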